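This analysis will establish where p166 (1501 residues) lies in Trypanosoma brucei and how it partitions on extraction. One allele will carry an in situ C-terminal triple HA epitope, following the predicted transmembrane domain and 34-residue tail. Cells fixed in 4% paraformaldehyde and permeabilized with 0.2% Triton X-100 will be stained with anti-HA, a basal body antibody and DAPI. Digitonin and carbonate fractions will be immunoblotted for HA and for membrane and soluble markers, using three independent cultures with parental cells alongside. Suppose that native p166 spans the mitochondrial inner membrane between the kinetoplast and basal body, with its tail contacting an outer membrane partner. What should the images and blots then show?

My first question is whether the tag disturbs the tail's contact. Triple HA roughly doubles the tail's length, but it is flexible and leaves the targeting sequence, membrane anchor and large matrix domain intact. With an untagged allele also present, mislocalization seems unlikely.

Then I consider what carbonate extraction assumes. It was developed on organelle membranes whose peripheral proteins dissolve at high pH while hydrophobic anchors stay in the bilayer. Single-pass inner membrane proteins sometimes escape partly, but p166 would also be held in the tripartite attachment complex, a detergent-resistant structure tied to the basal body. Both anchorages favor the pellet, although pelleting alone cannot distinguish them.

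So I expect one HA focus between each kinetoplast and its basal body, becoming two as the complex duplicates, with none in parental cells. Blots should show a band at roughly 170 kDa, also absent from parental cells. It should stay in the mitochondria-containing digitonin pellet, remaining largely insoluble even at concentrations that release ordinary membrane proteins. After carbonate, it should lie mainly in the pellet with the membrane marker, while soluble markers are released. That would be consistent with membrane insertion without proving it.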